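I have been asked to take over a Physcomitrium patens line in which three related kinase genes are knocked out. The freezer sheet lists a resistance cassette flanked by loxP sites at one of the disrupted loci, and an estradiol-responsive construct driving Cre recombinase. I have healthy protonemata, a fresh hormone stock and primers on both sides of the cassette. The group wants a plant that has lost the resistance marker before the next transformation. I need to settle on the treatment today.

The gene under estradiol control here is Cre, and its job is a permanent deletion. A cell either loses the cassette or keeps it, and the kinases stay knocked out whichever dose I choose.

If XVE/LexA were driving one of those kinases, and I had to rank the processes it rescues, I would need closely spaced doses from 0.02 to 1 nM, plus a 1 µM check. Distinct developmental states can sit only twofold apart down there, and tenfold dilutions would skip them. I have no such states to find. Weak induction would probably just leave me more unexcised cells to screen.

I will therefore induce at the usual 1 µM, alongside a solvent control. Because treated tissue may be mosaic, I will then regenerate individual plants from protoplasts and test a piece of each with and without the antibiotic. For the sensitive ones, I will confirm the deletion by PCR across the locus and check that an internal cassette product is absent. A confirmed clone can go straight into the next transformation.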